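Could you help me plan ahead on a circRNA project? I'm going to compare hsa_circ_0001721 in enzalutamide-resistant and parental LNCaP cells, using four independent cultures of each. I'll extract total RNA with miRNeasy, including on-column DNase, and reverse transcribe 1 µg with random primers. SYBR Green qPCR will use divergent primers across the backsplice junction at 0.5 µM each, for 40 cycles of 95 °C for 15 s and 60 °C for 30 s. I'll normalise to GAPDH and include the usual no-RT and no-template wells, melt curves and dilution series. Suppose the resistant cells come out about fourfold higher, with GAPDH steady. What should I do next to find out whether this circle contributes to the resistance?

Let's draw the primers first. On the ordinary linear transcript they point away from each other, so they give no product. Could an unintended template still explain fourfold? It would have to supply much of the signal while giving a convincing melt curve, and DNase and no-RT wells already cover genomic DNA. That is unlikely, and we can confirm the circle by sequencing the product and checking RNase R resistance.

The increase is therefore probably real, but it could simply accompany higher host-gene transcription or drug exposure. We'll measure the linear message too, and compare both lines under matched enzalutamide conditions.

Our decisive next step is to knock down the circle in resistant cells with two siRNAs spanning the backsplice junction, confirming that it falls while the linear message holds. We then run enzalutamide dose-response curves against a non-targeting control, normalising each to its own vehicle wells so that slower growth isn't mistaken for sensitisation. Finally, we rescue with an siRNA-resistant circle and overexpress the circle in parental cells, alongside a non-circularising control. If knockdown restores sensitivity and rescue reverses that, the circle contributes. If efficient knockdown changes nothing, it is probably a marker.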